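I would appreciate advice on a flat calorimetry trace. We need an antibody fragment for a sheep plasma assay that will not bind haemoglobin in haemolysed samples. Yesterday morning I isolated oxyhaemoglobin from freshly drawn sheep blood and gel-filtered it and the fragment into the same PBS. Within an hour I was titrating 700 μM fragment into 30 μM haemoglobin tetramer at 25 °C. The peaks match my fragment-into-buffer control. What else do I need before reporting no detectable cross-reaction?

Reporting no binding from this run alone would confuse an absence of heat with an absence of interaction. A complex can form with almost no enthalpy change at a particular temperature.

Your sample handling gives no reason to start again. Oxyhaemoglobin can produce false negatives after standing overnight at millimolar concentration without reductant, probably because it generates oxidants that damage binding surfaces. Yours was newly isolated, gel-filtered and measured dilute within an hour, so that storage never occurred. There is no need to add β-mercaptoethanol, which could also disturb the fragment's disulphides.

Continue with the ordinary checks for a negative. Prepare the samples in the same way and repeat at another temperature, such as 15 °C, subtracting a fragment-into-buffer run at that temperature. Include a known haemoglobin binder to show that the setup detects an interaction. Then use a pull-down or NMR to look for weak binding that calorimetry might miss. If the control works and the fragment remains negative, report no detectable cross-reaction, stating the concentrations, buffer and temperatures.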